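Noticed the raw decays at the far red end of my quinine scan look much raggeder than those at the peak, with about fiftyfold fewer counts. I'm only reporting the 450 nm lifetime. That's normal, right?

Yes, that's normal, and it doesn't affect your 450 nm lifetime. Photon counting noise goes as the square root of the counts, so fiftyfold fewer counts means about seven times the relative noise. Quinine emits only weakly at the far red end, and many detectors are less sensitive there too. A log plot makes the sparse bins look especially ragged.

Fit the 450 nm decay on its own and carry on. There's no need to repeat the scan or smooth anything. About 10,000 counts in the peak channel, a reduced chi-squared near 1 and residuals without a trend are the usual signs of a sound measurement.

If you'd like a quick check before reporting the number, these are the useful ones:

- Expect roughly 19 ns for quinine in dilute sulfuric acid at room temperature. If yours is much shorter, suspect chloride, which quenches it, and remake the solution in clean acid.
- Allow about 200 ns or more between pulses, meaning 5 MHz or slower, so the decay finishes. At higher rates, use a fit that accounts for incomplete decay.
- On a conventional photon counting setup, keep the detected rate below about 1 to 2% of the pulse rate, since pile-up shortens the apparent lifetime.

Quinine's decay is slightly nonexponential and varies somewhat with emission wavelength, so leave the red traces out of any average. Quote the wavelength, acid concentration and temperature alongside your result.

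Should you ever want the red lifetimes, count longer or sum a few neighbouring wavelengths, and use a Poisson maximum likelihood fit with a background term, because ordinary least squares is biased at low counts.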